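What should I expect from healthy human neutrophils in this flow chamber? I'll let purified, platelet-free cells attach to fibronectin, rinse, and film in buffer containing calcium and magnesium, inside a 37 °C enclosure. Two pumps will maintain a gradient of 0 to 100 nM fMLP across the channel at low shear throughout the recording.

Best answer: Chilled cells are the common worry, and your enclosure takes care of that.

Rinsing before filming does raise the question of whether the cue's source loses something it needs. That matters when neutrophils crawl around thrombi, where replacing flowing blood with buffer slows them and removes their upstream bias, probably because attractant release depends on newly arriving platelets. That assay has to be filmed in whole blood at about 100 s⁻¹.

Your chamber, however, has no thrombi to keep growing. The pumps deliver the attractant in the buffer itself, so the rinse cuts off no supply. Expect net migration toward the high-fMLP side, with some wandering and perhaps some downstream drift. Rinse and film as planned, and score displacement across the channel.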